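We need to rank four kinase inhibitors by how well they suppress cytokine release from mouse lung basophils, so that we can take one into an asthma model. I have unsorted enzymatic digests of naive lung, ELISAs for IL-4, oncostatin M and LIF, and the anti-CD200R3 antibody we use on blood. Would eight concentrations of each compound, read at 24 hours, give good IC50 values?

First secure a response to inhibit. In digested lung, anti-CD200R3 (Ba13, 1 µg/mL) may induce none of your three cytokines, leaving you fitting curves to noise. Stimulate with the anti-FcεRIα antibody MAR-1 at 1 µg/mL, which needs no priming, using one million cells per well. Take supernatants at 3 hours, because at 24 the baseline is higher and the LIF increase is gone. Findings differ among labs, so run both antibodies against isotype controls before dosing. Then fit your curves to isotype-subtracted release, expressed as a percentage of the vehicle response.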